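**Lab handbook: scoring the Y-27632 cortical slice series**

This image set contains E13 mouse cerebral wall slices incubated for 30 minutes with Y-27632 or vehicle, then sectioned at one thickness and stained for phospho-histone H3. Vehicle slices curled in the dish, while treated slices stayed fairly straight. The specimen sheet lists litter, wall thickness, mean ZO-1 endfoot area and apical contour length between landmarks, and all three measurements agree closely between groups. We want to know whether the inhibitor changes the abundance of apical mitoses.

The standard approach is to compare mitoses per 100 μm of apical surface, and its weakness is that a drug can change the surface itself. Brief nocodazole treatment, for instance, can thin the wall and stretch the apical side about 1.2–1.3-fold, diluting mitoses by roughly 20%. In that situation, treated density must be multiplied by the measured treated/control length ratio before anyone interprets it. Reports of such stretching vary among labs, so consult the measurements for each new series.

Here the sheet shows matching contour lengths, endfoot areas and wall thicknesses. The slices differ in curvature, but their surfaces have neither grown nor shrunk. Score them in the ordinary way, without correction.

1. **Code the files and select equivalent cortical regions.** Mitotic activity varies with position, and coding limits the influence of expectation.
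2. **Trace the apical edge with a segmented line.** A straight line across a curled control would underestimate its length and inflate its density.
3. **Count the positive cells bordering that line.** Apply one staining threshold and one distance cutoff throughout, so that "apical mitosis" means the same thing in both groups.
4. **Calculate density as 100 × count / traced length in μm.** In this series, equal lengths sample comparable numbers of progenitors, so the values can be compared directly.
5. **Combine sections into one value per embryo and condition.** Neighboring sections are not independent replicates.
6. **Compare the groups, allowing for litter, and give the difference with its confidence interval.** The interval shows how large a change the data could have missed. Mention the matching dimensions so that readers know the denominator was stable.

Read any clear difference as a change in the abundance of apical mitoses, and similar densities as no detectable change. Should a difference appear, time-lapse imaging can distinguish altered nuclear arrival from altered time spent in mitosis.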